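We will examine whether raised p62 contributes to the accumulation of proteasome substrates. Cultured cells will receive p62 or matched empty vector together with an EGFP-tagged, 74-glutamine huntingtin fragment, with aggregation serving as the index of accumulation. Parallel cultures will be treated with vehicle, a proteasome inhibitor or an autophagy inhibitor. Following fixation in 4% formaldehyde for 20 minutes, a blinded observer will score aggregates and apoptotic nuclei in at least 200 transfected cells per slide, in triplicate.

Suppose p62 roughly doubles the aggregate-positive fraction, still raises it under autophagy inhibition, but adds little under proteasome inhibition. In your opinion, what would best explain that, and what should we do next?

Counting inclusions works as an index of accumulation when aggregation depends steeply on the concentration of soluble protein and the treatment mainly changes that concentration. A Q74 huntingtin fragment suits this reasonably well, since it aggregates in a concentration-dependent way and is cleared by both proteasomes and autophagy. Persistence of the p62 effect under an effective autophagy block argues against autophagy being its main route, while its loss under proteasome inhibition suggests a shared pathway.

A reporter should also leave the pathway it measures working, and expanded huntingtin can itself burden the ubiquitin-proteasome system. However, both arms carry the same fragment, and it would have to disable the system almost completely to undermine the comparison. In that case, the proteasome inhibitor would do little in the empty-vector cells, which you can check directly. Partial impairment might amplify the p62 effect, but would not readily create this pattern.

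The count also needs room to rise. If proteasome inhibition already pushes nearly all susceptible cells into aggregation, or kills those with inclusions, p62 would add little whatever its mechanism. Your apoptosis scores and absolute percentages will help here, especially if p62 still acts under autophagy inhibition from a similarly raised baseline. Finally, p62 forms bodies that could recruit huntingtin without slowing its degradation, but that alone should still add aggregates under proteasome inhibition unless you are at the ceiling.

The best explanation is therefore that excess p62 slows proteasomal clearance, probably by holding ubiquitinated substrates and delaying their delivery, so that more huntingtin accumulates and aggregates. Next, I would test whether p62 raises the level and extends the half-life of a soluble substrate such as Ub(G76V)-GFP in cells without huntingtin. Include p62 lacking its ubiquitin-binding UBA domain, which should be less effective, and measure proteasome peptidase activity, which should stay normal. Then ask whether p62 knockdown reduces the accumulation caused by blocking autophagy.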